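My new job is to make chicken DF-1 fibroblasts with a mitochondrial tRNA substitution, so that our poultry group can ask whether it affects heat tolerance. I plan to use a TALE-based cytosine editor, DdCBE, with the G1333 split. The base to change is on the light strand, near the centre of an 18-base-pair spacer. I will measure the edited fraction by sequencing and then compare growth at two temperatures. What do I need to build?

Most people would attach either deaminase half to either TALE, transfect two strongly expressing plasmids and sequence the target. That could mislead me twice. A poor arrangement could make me abandon a good site, and a successful edit could conceal other mutations that affect growth in the heat.

In mouse 3T3 cells, a central cytosine edits better when the TALE on the opposite strand carries G1333-C. Strong expression in those cells also raises editing across the mitochondrial genome to between several and roughly fifteen times background. Chickens are a long way from mice, so I will let those facts guide my constructs and let DF-1 cells decide among them.

My cytosine is on the light strand. I will therefore put G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE, and make the swapped pair for comparison. A week after transfection, I will sequence the target and keep the better pair.

The winner still needs scrutiny, since more active pairs tend to make more stray edits. I will rebuild it with T2A between the monomers and a 3′K19 hammerhead ribozyme after the stop codon, ahead of the polyadenylation signal. In the mouse cells, this combination lowers transient off-target editing to background and leaves a third to a half of the target editing.

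Next I will sequence the entire mitochondrial genome from untreated cells and from cells given each version. I need to read individual positions, because one badly edited site can disappear in an average. I will switch to the rebuilt editor if both mean and worst-site editing fall.

If the tRNA edit is then too scarce, I will express the linked editor stably for four weeks or longer. With the ribozyme included, that usually exceeds 80% in 3T3 cells, though my editor might not. I will resequence at the end and start the temperature comparison with a culture that is well edited at the tRNA and at background elsewhere.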